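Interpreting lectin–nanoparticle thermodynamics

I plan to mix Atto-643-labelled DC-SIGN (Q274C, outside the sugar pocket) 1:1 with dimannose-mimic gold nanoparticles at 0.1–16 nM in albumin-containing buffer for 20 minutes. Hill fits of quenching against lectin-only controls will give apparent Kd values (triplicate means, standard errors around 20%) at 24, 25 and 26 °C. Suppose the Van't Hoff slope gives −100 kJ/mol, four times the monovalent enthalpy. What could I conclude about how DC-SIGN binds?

Let's start with what Van't Hoff analysis was built on: simple, reversible equilibria of small molecules, whose constants can be measured precisely over tens of degrees. It relies on a true equilibrium constant, an unchanging binding mode, and a shift in that constant well above the noise. Do we have those?

We have a tetrameric lectin meeting a multivalent particle, so quenching can include both binding to one particle and bridging between particles. With both partners diluted together, a Hill midpoint also need not equal Kd. If it differs by a constant factor, our slope survives, and the binding mode is unlikely to change much over two degrees. We can treat that as a secondary concern.

Now let's size the signal. At 298 K, RT² is about 740 kJ·K/mol, so −100 kJ/mol changes ln Kd by 0.135 per degree. From 24 to 26 °C, Kd rises about 31%, whereas the monovalent −25 kJ/mol would give 7%. But each ln Kd carries an error of about 0.2. For three points one degree apart, our slope error is 0.2/√2, or 0.14 per degree, which is roughly 105 kJ/mol. Our result is therefore −100 ± 105 kJ/mol at one standard error, even if the points happen to fall on a beautiful line.

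So we could conclude that the lectin binds with the measured apparent affinity near 25 °C, but we could not say that all four carbohydrate-recognition domains engage. One domain, four domains and zero enthalpy all fit. We should measure five or six temperatures from about 10 to 35 °C, confirming that quenching has plateaued at each, which would cut the error to roughly 7 kJ/mol. If the fourfold enthalpy survives, calorimetry and particle sizing would help us distinguish four contacts on one particle from cross-linking.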